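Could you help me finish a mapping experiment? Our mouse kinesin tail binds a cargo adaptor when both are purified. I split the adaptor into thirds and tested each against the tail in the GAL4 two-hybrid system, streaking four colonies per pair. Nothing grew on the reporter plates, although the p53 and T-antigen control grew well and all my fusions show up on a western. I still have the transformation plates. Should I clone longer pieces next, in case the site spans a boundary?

Hold off on cloning, because four colonies cannot exclude any of those pieces. A genuine interaction may switch on the reporters in just 5–20% of co-transformants. The chance of missing it is (1 − p)^n for a responding fraction p and n colonies, or about 66% with four colonies at 10%. Neither your blot nor your strong control checks for this.

Start with the whole adaptor. Low fractions are documented only narrowly, and this will show whether your pair has one. Patch 100 separate colonies, without pooling, onto X-α-Gal medium lacking tryptophan, leucine, histidine and adenine, and onto medium selecting only for the plasmids. Do the same for both empty-vector controls. Read everything together after three to five days, dividing blue, growing patches by viable patches.

Then test 50–100 colonies of each third, choosing 100 if the parent's fraction is low or you need to trust a negative. Compare with controls by Fisher's exact test, and accept an excess that returns after a fresh transformation. Confirm infrequent positives by pull-down. Describe 0/100 as "not detected", with a 95% upper bound near 3%.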